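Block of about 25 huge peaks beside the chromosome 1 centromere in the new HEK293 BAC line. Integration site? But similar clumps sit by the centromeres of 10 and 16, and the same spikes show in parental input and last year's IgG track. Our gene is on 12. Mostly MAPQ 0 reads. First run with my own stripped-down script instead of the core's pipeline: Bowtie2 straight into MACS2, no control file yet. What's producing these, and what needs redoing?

These are mapping artifacts from pericentromeric satellite repeats. Chromosomes 1, 10 and 16 carry large arrays that are underrepresented in the reference, so reads from many copies pile onto a few positions. Their presence in parental input and IgG rules out the BAC as the cause, and MAPQ 0 means those reads can't be placed confidently. The core's pipeline probably filtered them for you.

Only the analysis needs redoing, and you can start from your existing BAMs. Filter ChIP and input with samtools view -b -q 30, adding -f 2 for paired reads, and remove duplicates. Rerun MACS2 with -c input.bam -g hs -q 0.05, plus -f BAMPE if paired. Then drop peaks overlapping the ENCODE blacklist using bedtools intersect -v. Make sure the genome build and chromosome names match, since "chr1" versus "1" can leave everything unfiltered.

Parental input will do for now if it was prepared similarly, but input from the BAC line is better because it contains the extra copies of your chromosome 12 region. Even that may leave false peaks there, so set aside calls across the BAC's whole interval and restore only those with independent support, such as a strong motif at a distinct summit.

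Regenerate your bigWigs and fraction of reads in peaks too, as the spikes distort both. The clumps should disappear, and you can then judge the ChIP by whether the remaining peaks reproduce and include the expected targets or motif.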